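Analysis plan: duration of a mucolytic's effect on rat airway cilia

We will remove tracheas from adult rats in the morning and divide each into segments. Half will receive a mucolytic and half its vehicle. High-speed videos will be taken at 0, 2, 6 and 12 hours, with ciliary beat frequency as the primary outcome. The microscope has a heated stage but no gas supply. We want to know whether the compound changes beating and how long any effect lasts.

Comparing each reading with time zero would confuse the compound with the bath. In mouse trachea, a simple salt and glucose solution sustains beating for twelve hours, but frequency climbs by roughly a third. Without glucose, it falls. The evidence is limited and does not cover rats, so we will begin with a pilot.

1. We will dissolve 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter, giving 150, 4.15 and 10 mM. Mouse cilia need no added calcium, magnesium or buffer over this period. We will add calcium or buffer if the compound's action depends on extracellular calcium or controlled pH.

2. We will dissect, store and image in this solution, holding tissue at 37–37.5 °C without added CO₂. We will avoid cold plain saline and prolonged refrigeration, since both reduce the number of beating cells.

3. The pilot will follow untreated segments for all twelve hours alongside segments in L-15 with 10% fetal bovine serum. We will check viability, flow and pH, and adopt the simple bath only if it performs comparably. A rise may occur in both media.

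4. In the main experiment, each animal will supply treated and vehicle segments for every time point.

5. We will record one second at about 300 frames per second for frequency, then ten seconds at 30 frames per second to count beating cells and track 1 µm beads.

6. We will calculate bead directionality as net displacement divided by path length. Values above 0.9 are typical of fresh mouse tissue, while values near 0.2 indicate Brownian motion. This check matters because scattered survivors can beat normally without moving fluid.

7. For each rat and time, we will divide treated frequency by vehicle frequency. We will summarize these ratios across animals and report the untreated time course beside them.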